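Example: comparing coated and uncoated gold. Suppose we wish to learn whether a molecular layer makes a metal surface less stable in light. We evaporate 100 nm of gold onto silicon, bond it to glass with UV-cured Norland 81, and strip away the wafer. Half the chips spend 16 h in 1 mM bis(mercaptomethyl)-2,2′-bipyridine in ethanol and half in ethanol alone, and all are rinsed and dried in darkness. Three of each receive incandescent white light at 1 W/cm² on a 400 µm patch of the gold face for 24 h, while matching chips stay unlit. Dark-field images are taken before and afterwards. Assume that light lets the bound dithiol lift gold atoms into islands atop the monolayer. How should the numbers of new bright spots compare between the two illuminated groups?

Your patch receives about 1.3 mW, or 110 J over the day, so it is worth asking whether the glue could respond by blistering or wrinkling the gold. However, 100 nm of gold transmits roughly a percent or less of visible light, and the lamp supplies little ultraviolet. Even with a tenth of the light absorbed, warming should be around a degree at most, far too little to deform cured adhesive appreciably. Both groups also share the same glue and ethanol soak, and your initial images and unlit chips would reveal features caused by swelling or drying.

Nor is material likely to run out. The patch holds roughly 5 × 10¹¹ bound molecules and 7 × 10¹⁴ gold atoms, whereas an island tens of nanometres across needs around 10⁵ to 10⁶ atoms. Even a thousand islands would consume only about a millionth of the gold. Favourable sites might become scarce and slow the rise in counts, but that would not erase the difference.

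Given your assumed mechanism, you should see clearly more new bright spots on the illuminated dithiol-coated chips, concentrated within the lit patch. The illuminated ethanol-only chips should show few or none, much like the unlit controls.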